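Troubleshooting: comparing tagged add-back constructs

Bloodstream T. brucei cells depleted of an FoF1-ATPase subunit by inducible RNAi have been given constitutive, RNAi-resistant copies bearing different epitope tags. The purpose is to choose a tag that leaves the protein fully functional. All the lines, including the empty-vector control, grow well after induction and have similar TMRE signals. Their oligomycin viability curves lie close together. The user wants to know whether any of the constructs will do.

Likely cause: These readouts barely distinguish even the empty vector, so they cannot establish rescue. Spare ATPase capacity preserves growth and potential, and heavy depletion changes oligomycin sensitivity only around twofold.

Remedy: Repeat the curves with carboxyatractyloside, which limits the enzyme's ATP supply by inhibiting the ADP/ATP carrier. An unrescued knockdown may become more sensitive by an order of magnitude or more. This is not an established test of rescue, so first verify that induction shifts the empty-vector curve well beyond replicate scatter.

After roughly four days of induction, plate each line next to its uninduced counterpart, giving both their own no-drug wells. Use a ten-point, threefold dilution series, which may need to start in the millimolar range. From the resazurin readings, obtain the ratio of uninduced to induced EC50. Effective rescue should bring it back within the parental range, near one.

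Verification: Do not convert ratios into percentage rescue. Check the preferred construct with blue native immunoblots, a carrier blot and ATP-driven safranin O responses in permeabilized cells.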